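Dear colleague,

A treatment can remove more than you intended while leaving enough intact to reassure you. Microbiologists use protease to shave proteins from bacteria, and take disappearance as proof of a surface location. In leaky cells, internal proteins vanish too. The customary anchored control may nevertheless persist, possibly because the enzyme has poor access to it.

Materials scientists rinse acid from cured polyvinyl alcohol fibers, and unwittingly rinse out the peptide meant to make cells stick. The mesh looks unchanged. Soaking it first in sodium hydroxide keeps the peptide in, though nobody knows how. The chemistry differs, but neither survivor vouches for its more vulnerable companions.

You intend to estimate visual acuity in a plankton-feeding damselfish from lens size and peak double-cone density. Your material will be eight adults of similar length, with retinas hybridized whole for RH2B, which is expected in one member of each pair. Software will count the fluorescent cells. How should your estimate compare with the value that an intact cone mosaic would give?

Your calculation assumes that a delicate surface stays fully populated through many incubations, although exposed material is usually the first to suffer. Hybridization corresponds to the digestion or rinse, and cones to the protein or peptide. Brightly labelled survivors offer the same empty assurance as the intact mesh. Any shortfall will make cone spacing seem wider, so expect your estimate to err toward poorer vision. A shifted peak could also suggest the wrong direction of gaze.

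Wholemount hybridization can undercount cones, probably by detaching them, and I know of no proven protective soak. Keep one eye from each fish out of the procedure. Fix it, record its orientation, and count double-cone pairs by morphology at around 200 systematic random sites, sampling more finely near the peak. Use the hybridized eye to verify one RH2B member per pair, and put the unhybridized eye's peak pair density into your acuity calculation.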